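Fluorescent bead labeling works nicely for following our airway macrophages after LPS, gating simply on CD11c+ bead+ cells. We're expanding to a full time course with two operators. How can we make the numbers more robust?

The biggest gain will come from defining macrophages independently of the beads, then measuring the labeled fraction. CD11c also captures dendritic cells, and recruited macrophages gain it over the days after LPS, so your present gate changes meaning along the time course. Assuming these are mice, I would do the following.

1. Extend the panel. Gate live CD45+ singlets, exclude Ly6G+ neutrophils, and select CD64+ cells. Separate resident macrophages (CD11c high, Siglec-F high) from recruited ones (CD11b high, Siglec-F low). Don't rely on CD11b alone, since residents upregulate it after LPS.
2. Report absolute numbers alongside percentages, because influx lowers the labeled share even when no labeled cells are lost. Choose counting beads distinguishable from your labeling beads.
3. Standardize delivery and recovery. Use one lot each of beads and LPS, with a fixed labeling interval, anesthetic and dose volume, typically 50 µL. Lavage identically, for example with three 0.8 mL washes of PBS containing 2 mM EDTA, and record the return.
4. Match the controls to the time point. Mice given beads without LPS show baseline label retention, while those given LPS without beads show changing autofluorescence.
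5. Balance the operators. Each should handle every group and time point, ideally with staggered dosing so that different time points share a harvest day. Five or six mice per group is a reasonable start, adjusted to your existing variance.
6. Lock the analysis. Use daily calibration bead targets, keep the brightest cells on scale, and apply one gating template to coded files.

Before starting, have both operators process the same few split samples. Aim for counts within about 10 to 15%, and if they differ, swap files to separate gating from handling.

LPS makes macrophages harder to wash out, so digest some lavaged lungs before interpreting an early dip as cell loss. Beads can also pass from dying cells to recruits, so confirm any late claims about origin by lineage tracing.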